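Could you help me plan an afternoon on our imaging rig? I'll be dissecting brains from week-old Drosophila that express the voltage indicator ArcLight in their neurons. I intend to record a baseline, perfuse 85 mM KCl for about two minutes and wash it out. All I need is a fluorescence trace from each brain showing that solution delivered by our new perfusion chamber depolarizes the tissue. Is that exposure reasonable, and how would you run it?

Record continuously through the solution change, because depolarization develops as the potassium reaches the cells. Your two-minute application is a reasonable way to capture it.

Long KCl incubations matter when the readout is activity-induced mRNA from dissected adult brains. For that purpose, 60 minutes gives weak hr38 and sr induction and mainly stress genes, so the harvest belongs at 90. Your trace reports membrane voltage and requires no transcripts to accumulate. Go ahead with the short exposure.

1. Prepare the resting saline with 108 mM NaCl, 5 mM KCl, 2 mM CaCl2, 8.2 mM MgCl2, 4 mM NaHCO3, 1 mM NaH2PO4, 5 mM trehalose, 10 mM sucrose and 5 mM HEPES, at pH 7.5 and 265 mOsm. For the second reservoir, change NaCl to 28 mM and KCl to 85 mM.
2. Bring both solutions to room temperature, prime the lines and clear any bubbles. Set the same flow rate for both.
3. Secure a freshly dissected brain in the chamber, and let it settle under flowing saline for a few minutes.
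4. Focus on a clearly labeled region, using the lowest illumination that gives a clean signal. Record a minute of baseline.
5. Switch to high KCl for two minutes, allowing for the travel time through the tubing. Mark the switch in the recording.
6. Return to resting saline, and keep imaging for several minutes of washout.
7. Correct the movie for motion, background and bleaching. Calculate ΔF/F as (F − F0)/F0, where F0 is the mean baseline fluorescence.

ArcLight dims when cells depolarize, so the response will point downward unless you invert the axis. Repeat the run for each brain and align the traces to the arrival of the potassium. A drop in fluorescence that follows its arrival and moves back toward baseline during the wash is the confirmation you need.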